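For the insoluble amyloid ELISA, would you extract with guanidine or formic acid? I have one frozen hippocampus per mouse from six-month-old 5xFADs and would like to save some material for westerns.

I'd use 5 M guanidine as the last step of a sequential extraction. It handles the heavy plaque load in these mice well and only needs diluting before ELISA. Formic acid recovers dense cores more completely, so choose it if maximal recovery or matching earlier data matters. In that case, use 70% and neutralize with about 20 volumes of 1 M Tris base.

Weigh the hippocampus frozen and homogenize in 10 to 15 volumes of cold TBS with protease and phosphatase inhibitors. Set aside a third for westerns now and add concentrated RIPA to it, because guanidine precipitates with SDS.

Spin the rest at 100,000 g for an hour at 4°C and save the soluble fraction. Add a 1% Triton extraction and spin if you want specifically detergent-insoluble amyloid. Resuspend the pellet in about 150 µL of 5 M guanidine HCl, 50 mM Tris, pH 8, sonicate briefly, and mix for three to four hours at room temperature. Clear at 16,000 g for 20 minutes and freeze aliquots in low-binding tubes.

Pilot two samples from 1:1,000 to 1:100,000 before committing a plate, as Aβ42 will be very high. Match the final guanidine concentration in the standards, and normalize to the tissue weight actually extracted.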